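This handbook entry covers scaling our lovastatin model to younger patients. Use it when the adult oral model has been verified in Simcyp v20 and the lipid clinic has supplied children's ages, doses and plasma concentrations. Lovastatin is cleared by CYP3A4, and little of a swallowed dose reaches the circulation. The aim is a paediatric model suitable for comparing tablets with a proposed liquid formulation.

1. Set intestinal CYP3A4 ontogeny by hand every time you select a liver profile, and log both. The v20 defaults attach a maturing gut to Salem (profile 1) and no gut ontogeny to Upreti (profile 2), so a simple swap alters two organs. Because gut extraction of lovastatin is high, a shortfall in gut enzyme raises exposure sharply and can be mistaken for a liver error. Check the pairings afresh in other versions.

2. Run each liver profile with three gut curves: maturing, flat and Upreti. Create the last by copying the hepatic parameters into the intestinal fields. Compare liver profiles only between runs sharing a gut curve, so that any difference has one cause.

3. Use identical CYP3A5 ontogeny throughout, because varying it would add another explanation for any change.

4. Export liver and gut abundance, clearance and Fg, the fraction escaping gut metabolism, by age. This shows whether your entries took effect. AUC should fall when either organ gains enzyme.

5. Calculate FE = predicted/observed for AUC, Cmax and trough. If samples are sparse, take predicted Cmax at the time of the observed maximum, since sampling may have missed the true peak.

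6. Report bias as 10^mean(log10 FE) and absolute average fold error as 10^mean(|log10 FE|). The second stops opposite errors from cancelling. It is acceptable up to 2 and good up to 1.25.

7. Regress FE on age, because a fair average can hide poor predictions in the youngest. Choose a pairing with low error and almost no slope. If the gut curve decides which liver profile wins, state that the oral data cannot identify hepatic maturation.

8. Confirm the choice for each new dataset. Support for Upreti in both organs is narrow, and laboratories disagree. Intestinal mRNA and protein evidence also conflict, so a good fit does not prove the biology.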